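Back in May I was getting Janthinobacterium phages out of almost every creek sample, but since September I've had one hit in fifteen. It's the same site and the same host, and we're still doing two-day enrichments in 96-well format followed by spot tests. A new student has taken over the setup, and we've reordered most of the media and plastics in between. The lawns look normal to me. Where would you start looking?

I'd start by spiking about 100 PFU of a May phage into creek water, with you and the student enriching it side by side, alongside unspiked samples. Titre that phage directly on the current lawns too.

Poor direct plaquing points to the medium or host, so check calcium and magnesium and restart from frozen stock. If only the student's enrichment fails, watch their setup for warm incubation, heavy inocula or airtight seals. If both fail, swap in the old products one at a time, particularly filters, which can bind phage.

If both recover the spike, the creek has probably changed with the season, which is quite plausible. Enrich 50 to 100 mL, include sediment, or sample after rain.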